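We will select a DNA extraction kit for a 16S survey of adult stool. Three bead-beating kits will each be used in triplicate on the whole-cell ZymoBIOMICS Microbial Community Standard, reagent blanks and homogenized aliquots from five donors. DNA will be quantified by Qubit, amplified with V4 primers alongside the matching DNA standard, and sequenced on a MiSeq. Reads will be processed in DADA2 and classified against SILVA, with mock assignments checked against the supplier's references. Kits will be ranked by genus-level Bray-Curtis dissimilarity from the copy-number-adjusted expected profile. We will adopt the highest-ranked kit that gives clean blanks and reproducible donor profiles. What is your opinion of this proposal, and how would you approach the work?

Extraction kits mostly distort stool profiles through unequal lysis, so the benchmark has to challenge that step. The whole-cell Zymo standard does, since it mixes tough Gram-positive bacteria with readily lysed Gram-negative ones. The matching DNA standard shows how much distortion arises later, in PCR and sequencing, which should expose a kit that looks accurate only because two biases cancel.

The scoring could mislead if the expected and observed profiles were defined differently. You have adjusted for 16S copy number, and the two yeasts do not belong in the expected 16S profile. V4 classification can be awkward for Salmonella and Escherichia, and SILVA may list Lactobacillus fermentum under Limosilactobacillus. Checking assignments against the supplier's references should stop those naming problems from being counted as extraction errors. Bray-Curtis emphasizes abundant taxa, but that suits a standard whose eight bacteria are all well represented.

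A more substantial limitation is that the mock lacks stool's inhibitors, solids and most of its anaerobes, so the winner is not guaranteed to be the most accurate for every gut genus. Your five donors cannot establish accuracy either, since their true compositions are unknown. They do test whether each kit gives amplifiable DNA and repeatable profiles from real material, which is the role you have given them, and homogenization keeps patchiness within a stool from being blamed on the kit. Reagent contamination is unlikely to dominate such high-biomass samples, and your blanks cover it.

I would go ahead as planned and apply your selection rule as written. I am fairly confident it will identify a suitable kit for the survey. Closely matched kits might swap ranks by chance, but either would then be a defensible choice.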